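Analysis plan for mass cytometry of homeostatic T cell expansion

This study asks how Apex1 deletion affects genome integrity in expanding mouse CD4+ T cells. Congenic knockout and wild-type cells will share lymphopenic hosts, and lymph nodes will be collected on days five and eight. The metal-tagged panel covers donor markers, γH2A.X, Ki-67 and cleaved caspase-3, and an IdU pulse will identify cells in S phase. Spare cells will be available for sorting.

We will interpret γH2A.X as replication and repair signaling, which is high in healthy dividing T cells. Scoring it as damage would make knockouts look protected, because uncut abasic sites leave the backbone intact and these cells cycle poorly.

We predict a within-host knockout-to-wild-type intensity ratio below one, with increased cleaved caspase-3. Lesion burden, expected to rise, will be measured by aldehyde-reactive probe in cells sorted on day five. Because outside findings conflict, we will check the direction with two-sided tests, both overall and among IdU-positive cells.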